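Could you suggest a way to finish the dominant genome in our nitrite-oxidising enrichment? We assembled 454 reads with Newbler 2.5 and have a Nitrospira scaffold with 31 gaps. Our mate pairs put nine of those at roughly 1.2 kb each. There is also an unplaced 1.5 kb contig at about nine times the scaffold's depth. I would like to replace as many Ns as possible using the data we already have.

Accept strong local overlaps between that contig and the flanks even when its tip fails to align, then trim the tip and keep the flank's sequence. Its depth suggests nine collapsed copies, and each tip may belong to just one location. Requiring end-to-end agreement would reject the other locations, while concatenating would duplicate overlaps and carry in misplaced DNA.

Find the overlaps by running BLASTN with each flank's gap-facing 1,000 bases against both strands of all contigs. Try identity above 95% within the alignment and an E-value below 1e-10, treating both as adjustable. Follow correctly oriented hits into each gap until the sides connect, allowing reuse of the repeat. There is no established maximum tip length, so check by eye whether leftover tips match other flanks.

After trimming, merge with each overlap counted once. If a direct join also looks possible, test the insertion first. Check added lengths against your estimates, remap pairs, and reconsider junctions below about fivefold coverage. Keep PCR for gaps that existing contigs cannot resolve.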